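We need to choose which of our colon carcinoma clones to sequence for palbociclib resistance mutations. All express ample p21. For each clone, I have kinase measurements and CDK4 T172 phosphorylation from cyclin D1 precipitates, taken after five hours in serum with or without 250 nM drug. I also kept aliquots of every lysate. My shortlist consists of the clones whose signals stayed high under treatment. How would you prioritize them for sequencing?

Rebuild the shortlist first, because sensitive clones can keep both signals too. Washing should remove palbociclib, and treatment apparently leaves phosphorylated CDK4 in p21-free complexes that cyclin D1 antibodies still collect. Blot your aliquots, calculate phospho-pRb divided by total pRb, and compare treated with untreated. Prioritize clones that maintain this ratio, then confirm that they proliferate in drug. Precipitate p21 separately, since that is where responding cells should lose T172 phosphorylation and activity. Evidence for this split comes from one line, so include a known sensitive clone as your reference.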